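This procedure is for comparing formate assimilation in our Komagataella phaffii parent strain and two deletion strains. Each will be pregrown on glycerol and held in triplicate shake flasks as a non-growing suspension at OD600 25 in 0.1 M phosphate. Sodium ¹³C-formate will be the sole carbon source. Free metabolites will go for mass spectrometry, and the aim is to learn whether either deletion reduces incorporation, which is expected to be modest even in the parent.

1. Book the extraction for 24 hours after the first feed. Under these conditions, label in free metabolites climbs and then declines, even with repeated feeding. Extending the run to 72 hours weakens a modest signal and understates assimilation. The precise maximum has not been located, but 24 hours gives more label than 72.

2. Prepare matching flasks with unlabelled formate for each strain. They show the natural isotope background that real incorporation must exceed.

3. Start every flask at 30 mM sodium formate. At 7, 17 and 22 hours, measure the remainder and restore it to 30 mM, because strains may consume different amounts. The millimoles to add equal (30 minus the measured mM) times the volume in litres. This timetable works, though nobody has ranked it against alternatives.

4. Quench and extract all flasks at 24 hours, so that the strains share the same interval since feeding.

5. Compare serine, glycine and aspartate with their controls. Do not use methionine to approve a harvest time, since it stays labelled while other pools lose label.

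6. If a project needs a longer run, first compare flasks held at pH 6 by acid titration with flasks left to drift. Rising pH from sodium formate consumption is one untested explanation for the loss, and starvation that releases unlabelled biomass carbon is another. Feed both sets throughout, and measure pH and label at 24 and 72 hours. Adopt titration if only the titrated set keeps its label. If both lose it, stay at 24 hours.

7. Before harvesting later with another yeast or different formate conditions, run a duplicate pilot with unlabelled controls, because the decline is established only for the setup above. Sample at 24 hours and the proposed time, each 2 hours after a top-up, and compare the same three amino acids. If both samples resemble the controls, the pilot is inconclusive, so sample earlier. If clear label holds or rises, keep the later time and the pilot's feeds, including the last. If it drops by more than replicate scatter and measurement error, harvest at 24 hours.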